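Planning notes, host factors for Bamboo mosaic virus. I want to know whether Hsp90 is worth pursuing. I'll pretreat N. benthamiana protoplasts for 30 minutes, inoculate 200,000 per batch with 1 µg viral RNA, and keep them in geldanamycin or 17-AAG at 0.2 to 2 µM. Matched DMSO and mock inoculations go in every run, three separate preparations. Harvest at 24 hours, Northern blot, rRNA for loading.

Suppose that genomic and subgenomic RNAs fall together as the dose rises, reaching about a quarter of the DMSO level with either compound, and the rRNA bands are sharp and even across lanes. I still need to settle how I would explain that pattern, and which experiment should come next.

Your treated and DMSO samples share the protoplast preparation, inoculum and solvent, so the main difference besides support for the virus is cell health. Could the drugs simply be damaging the cells? Even rRNA bands cannot exclude that, because ribosomes are stable and loading equal RNA hides cell loss. However, that loading also largely corrects for cells that have lysed. To explain a fourfold fall, most remaining cells would have to be badly impaired while keeping intact rRNA. At 0.2 to 2 µM for 24 hours, modest exposures for plant cells, that seems unlikely, although mild stress could contribute.

The two compounds are close analogues, so their agreement does not exclude a shared off-target effect. Still, a graded response at concentrations appropriate for Hsp90 inhibition makes their known target the likeliest cause.

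I would read the pattern as evidence that Hsp90 activity supports Bamboo mosaic virus RNA accumulation within single cells, and I would pursue it. The parallel fall fits an early, shared requirement, such as replicase folding, assembly or template recruitment, since subgenomic RNAs depend on genome replication. It does not distinguish those steps from translation, or show direct binding.

Next, I would knock down NbHsp90 and measure viral RNA in protoplasts from those plants, harvesting before severe growth defects develop. Include fluorescein diacetate staining and a second virus, such as Cucumber mosaic virus, with the drugs tested alongside. Sparing of that virus would support selectivity, although inhibition could reflect shared Hsp90 dependence. If knockdown agrees, an early minus-strand time course would help locate the step.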